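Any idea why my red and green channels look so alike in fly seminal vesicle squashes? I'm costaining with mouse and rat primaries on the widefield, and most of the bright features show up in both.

My best bet is that your secondaries are cross-reacting. Mouse and rat IgGs are similar enough that ordinary anti-mouse binds rat, and vice versa. You need anti-mouse adsorbed against rat and anti-rat adsorbed against mouse. Check the datasheets, because even "highly cross-adsorbed" doesn't always cover that pair.

The other candidates are autofluorescence from the vesicle wall and attached tissue, secondaries sticking to packed sperm, and bleed-through. For a quick clue, look at your existing slide in an unused channel, since autofluorescence often shows there too.

To settle it, prepare an unstained squash, one with secondaries only, and one for each primary alone with both secondaries, all imaged at the same settings. If the unstained sample has the features, release the sperm, remove the wall and move your weaker target to far-red. If they appear once you add secondaries, block with 5% serum from the secondary host, and spin and dilute the secondaries. If secondaries alone give a dot at the base of each sperm nucleus, repeat that control with chicken IgY or VHH nanobody versions, since goat and donkey IgGs often bind there and blocking may not help.

If one primary lights up both channels, repeat it with only its own secondary. The wrong-channel signal will disappear if it was cross-reactivity. If it stays, it's bleed-through, and you need narrower bandpass filters or a wider dye separation, such as 488 and 647.

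Should adsorbed secondaries still cross-react, label the primaries directly or stain separate slides. If every control is clean, the overlap may well be real.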